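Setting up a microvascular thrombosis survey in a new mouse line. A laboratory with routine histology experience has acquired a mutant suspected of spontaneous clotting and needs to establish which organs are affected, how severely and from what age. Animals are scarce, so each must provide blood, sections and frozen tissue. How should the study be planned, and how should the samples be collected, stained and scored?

Start with a small survey of the oldest or visibly affected mutants, then work backwards in age once the target organs are known. Four to six mutants with matched littermates of both sexes will reveal a common phenotype. Follow with similar groups at weaning and about 8 and 24 weeks. Check genotype ratios first, because missing mutants suggest embryonic or neonatal loss.

Fix by immersion, without perfusion or heparin, since flushing can remove loose thrombi. Collect in the same order every time:

- Under terminal anaesthesia, draw vena cava blood cleanly into 3.2% citrate at nine parts to one. Make a smear and obtain a platelet count, then freeze plasma for thrombin-antithrombin complexes and fibrinogen, adding PT and aPTT if volume permits.
- Take lung, heart, kidney, liver, spleen, brain, gut and any lesions. Snap-freeze a consistent portion of each for fibrin immunoblotting or RNA, and embed another in OCT.
- Fix the remainder as 3 mm slices in neutral buffered formalin for 24 hours. Tie off the lung lobe for freezing before gently inflating the rest through the trachea.

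Screen everything with H&E and Martius scarlet blue, then confirm with fibrin and platelet (CD41 or CD42b) immunostaining. Most fibrin antibodies also detect fibrinogen, so include littermate tissue and a known thrombus in each run. Perls' stain helps reveal old haemorrhage.

Score coded slides using about 20 systematically sampled fields per organ. Count a thrombus when platelet or fibrin-rich material adheres to the wall or fills the lumen, and exclude loose red cells and smooth, unattached postmortem clot. Report thrombi per square millimetre, the percentage of glomeruli affected, and any infarction or organisation, treating each mouse as one replicate.

If sections are negative despite low platelets or raised thrombin-antithrombin complexes, cut deeper levels and blot the frozen tissue before using more mice. Animals found dead deserve a necropsy, but keep them out of the counts.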